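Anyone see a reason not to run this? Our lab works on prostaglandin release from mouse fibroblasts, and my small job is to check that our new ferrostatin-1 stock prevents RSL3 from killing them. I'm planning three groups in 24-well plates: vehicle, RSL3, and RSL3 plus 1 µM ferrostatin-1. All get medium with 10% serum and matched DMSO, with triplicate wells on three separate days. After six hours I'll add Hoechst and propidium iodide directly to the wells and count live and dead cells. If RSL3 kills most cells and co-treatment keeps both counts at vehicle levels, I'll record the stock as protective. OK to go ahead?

RSL3 inhibits GPX4 and lets lipid peroxides accumulate, while ferrostatin-1 traps the radicals that spread that damage. A concentration of 1 µM is comfortably above what usually protects cultured cells, and adding the two together puts the protection in place as peroxidation begins. A good stock should therefore have a fair chance to show itself.

Serum supplies vitamin E and selenium, and both serum and high cell density can make fibroblasts harder to kill. Six hours could also be early for a resistant line. But your rule requires RSL3 alone to kill most of the cells, so none of those could make a bad stock pass. At worst, you would get an obviously uninformative run. The same serum and DMSO are in all three groups, so neither could account for a rescue.

The readout could mislead if dead cells were washed away, leaving a few survivors that looked like a healthy population. You are adding the dyes directly and requiring both live and dead counts to match vehicle, so even cells that detach and drift out of focus would show up as missing live cells. Six hours also leaves too little time for extra proliferation to conceal substantial killing. Propidium iodide suits the question because ferroptosis ends in membrane rupture.

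Given your lab's interests, one might wonder whether these compounds alter prostaglandin production, since cyclooxygenase activity depends on peroxide levels. That could matter when interpreting a release experiment, but you are counting cells and claiming only that this stock prevents their death. For the same reason, you don't need other death inhibitors or a lipid oxidation probe to establish the mechanism. A single concentration won't measure the stock's exact potency, but it will tell you whether it works at that dilution, and triplicates on three separate days are ample for an effect this large.

Go ahead as planned, and if the counts meet your rule, record the stock as protective.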